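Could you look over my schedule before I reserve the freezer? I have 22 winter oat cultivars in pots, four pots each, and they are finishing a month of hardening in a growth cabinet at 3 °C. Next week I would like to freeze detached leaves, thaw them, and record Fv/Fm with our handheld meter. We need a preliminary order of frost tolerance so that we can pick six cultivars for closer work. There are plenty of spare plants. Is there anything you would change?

Reserve the freezer and keep your schedule.

Cabinet hardening is a concern in winter wheat and triticale. In those very hardy crops, leaf fluorescence tends to track survival well only after weeks of natural frost, so one waits for late winter field leaves and uses a fuller set of indicators. You are growing oats, which are less hardy. For them, cabinet hardening followed by Fv/Fm is a reasonable first screen.

I would run it this way.

1. Use the spare plants to choose a test temperature. Try several subzero minima and take one that causes intermediate injury, since you cannot rank leaves that are all dead or all unharmed.
2. Take about ten sound leaves of similar age from each cultivar, spread over its four pots. Keep a few more chilled as unfrozen controls.
3. Bag the test leaves with some ice so that they do not supercool, and randomize the bags within the freezer.
4. Lower the temperature from 0 °C by 1.5 °C an hour in the dark. Stay at your chosen minimum for four hours, and come back up to 2 °C equally slowly.
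5. Give every leaf 30 minutes of darkness at room temperature. Record minimum fluorescence, Fo, and the maximum under a saturating pulse, Fm.
6. Calculate Fv/Fm = (Fm − Fo)/Fm, average by pot and then by cultivar, and put the highest values at the top.

The controls should read high and similar across cultivars. If one is already low, look at the health of those plants before blaming the freeze. Treat cultivars as tied when their difference is small compared with the variation among pots.

A leaf reading is still an indirect measure, so include a whole-plant freezing and regrowth test in the closer work on your six.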